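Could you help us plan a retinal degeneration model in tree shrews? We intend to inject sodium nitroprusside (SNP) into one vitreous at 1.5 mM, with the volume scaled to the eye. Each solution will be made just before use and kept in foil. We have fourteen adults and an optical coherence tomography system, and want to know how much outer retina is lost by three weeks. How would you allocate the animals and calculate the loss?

Most people would ask first about SNP decomposing in light, but fresh, wrapped solutions take care of that.

Dosing one of a pair of organs invites you to use its partner as the standard of health. Yet the two remain connected through the animal, and if the partner suffers as well, the standard sinks along with the thing you are measuring.

For you, thinning in the second eye would make the model seem weaker than it is. A shrew with equally severe lesions on both sides would appear to have lost nothing.

There is a specific reason to check. In 13-lined ground squirrels, 1.2–1.5 mM SNP can cause outer retinal damage in the opposite, vehicle-injected eye. That rests on little evidence and has no established mechanism, so I can't say whether shrews will do the same. Leaving the second eye uninjected isn't known to protect it.

Randomly assign some shrews to vehicle in both eyes, and the others to SNP in one and vehicle in the other, leaving room for nonresponders. Collect volume scans of all eyes beforehand and on days 1, 3, 7, 14 and 21, and confirm that any early distortion has settled before measuring thinning. At several registered sites, take loss as 1 − follow-up thickness/baseline thickness. Your estimate is mean loss in SNP eyes minus that in vehicle-only shrews, with one value per animal. Finally, test the fellow eyes against those same controls and count their lesions masked, which should reveal whether the injury stays on one side.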